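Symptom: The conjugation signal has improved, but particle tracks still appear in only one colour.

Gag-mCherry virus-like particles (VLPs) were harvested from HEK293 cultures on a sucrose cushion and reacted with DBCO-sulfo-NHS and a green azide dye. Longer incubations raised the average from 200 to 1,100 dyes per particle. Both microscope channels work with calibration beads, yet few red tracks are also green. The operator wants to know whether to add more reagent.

Likely cause: Co-purified extracellular vesicles can take almost the entire label, despite being outnumbered and budding from the same cells. More reagent may simply brighten them.

Check: Obtain the vesicle share, f, as one minus the ratio of mCherry to scattering counts. Vesicles holding everything would carry 1,100/f dyes each. Compare this with mock-transfection vesicles, keeping culture history, vesicle concentration and chemistry identical. A match means that vesicles alone can explain the signal.

Remedy: If the values match and double-positive spots remain scarce, adopt vesicles as the carrier or try genetic display on the VLPs.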